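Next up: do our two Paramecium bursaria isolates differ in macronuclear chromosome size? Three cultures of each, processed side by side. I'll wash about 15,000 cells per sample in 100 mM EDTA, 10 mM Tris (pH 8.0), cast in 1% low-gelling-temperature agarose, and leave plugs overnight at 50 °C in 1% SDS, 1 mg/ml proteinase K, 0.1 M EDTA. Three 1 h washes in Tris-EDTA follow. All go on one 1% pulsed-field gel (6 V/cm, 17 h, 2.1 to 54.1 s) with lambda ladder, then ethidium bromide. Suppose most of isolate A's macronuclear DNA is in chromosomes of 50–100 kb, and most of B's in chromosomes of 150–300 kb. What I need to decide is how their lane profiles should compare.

Breakage is the first thing to weigh, because it could shift B's DNA down into A's range. That would take roughly one double-strand break per 100 kb across most molecules. The 100 mM EDTA wash is harsh on a freshwater ciliate and may damage some cells before casting, but it also removes the magnesium and calcium that most nucleases need. Once the cells are embedded, agarose prevents shear, while SDS and proteinase K destroy the nucleases. Neither 50 °C at pH 8 nor the Tris-EDTA washes should appreciably cut DNA, and ethidium is added only after separation. Such plugs ordinarily preserve megabase molecules, so with prompt casting I would expect a faint low tail at most.

Whole cells also bring other DNA, notably from the algal symbionts. Their tough walls should largely resist this lysis, which includes no wall-digesting enzyme, leaving their DNA in the plug. Any released intact algal chromosomes would mostly run above your range. Mitochondrial DNA may add a band at a few tens of kilobases, and residual food bacteria should contribute mainly near the well. None of these is likely to obscure the highly amplified macronuclear DNA. At a rough 100–300 pg per cell, you have a few micrograms per sample, enough to see without serious overloading.

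The lanes should therefore differ clearly, since this pulse ramp resolves both ranges well. A should give a broad band or smear concentrated between about the first and second lambda rungs (48.5 and 97 kb). B should run more slowly, concentrated between about the third and sixth rungs (145.5 and 291 kb). Expect smears because many chromosome sizes overlap, and compare where the bulk of the fluorescence lies, which reflects DNA mass. All three B lanes should centre distinctly nearer the wells than all three A lanes, and you can run the protocol as written.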